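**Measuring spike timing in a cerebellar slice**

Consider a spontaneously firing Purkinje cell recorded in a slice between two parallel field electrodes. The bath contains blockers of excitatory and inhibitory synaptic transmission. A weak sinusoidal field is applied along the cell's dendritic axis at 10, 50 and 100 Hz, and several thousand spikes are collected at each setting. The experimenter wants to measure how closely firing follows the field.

The ordinary phase-locking value is appropriate here. It misleads when a neuron combines inputs from oppositely oriented cells, producing two firing phases that cancel unless the angles are doubled. With synapses blocked, this cell responds only to its own polarization, which favors firing once per cycle. Convert the N spike times to stimulus phases θ, calculate PLV = |mean(exp(iθ))| and apply the Rayleigh test, allowing for the three frequencies. For independent spikes, the 1% chance level for one test is about 2.1/√N. Report each value with its phase histogram.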